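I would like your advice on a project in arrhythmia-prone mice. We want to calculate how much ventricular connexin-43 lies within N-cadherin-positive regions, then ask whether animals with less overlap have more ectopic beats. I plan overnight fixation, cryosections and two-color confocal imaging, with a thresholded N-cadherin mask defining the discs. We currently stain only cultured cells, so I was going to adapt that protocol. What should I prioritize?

Keep acetic acid out of the fixative. Perfuse the hearts and fix overnight at 4 °C in 7.5 mL of 40% glyoxal plus 92.5 mL of PBS, with no ethanol either. Glyoxal recipes for cells often carry 0.8% acid, which in overnight-fixed mouse heart divides N-cadherin signal-to-noise severalfold for at least one antibody. Connexin-43 also worsens, to a less well-defined extent. An incomplete mask would make properly placed connexin-43 look displaced, distorting the overlap you intend to relate to ectopic beats. Build your masks from hearts fixed in the plain 3% solution.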